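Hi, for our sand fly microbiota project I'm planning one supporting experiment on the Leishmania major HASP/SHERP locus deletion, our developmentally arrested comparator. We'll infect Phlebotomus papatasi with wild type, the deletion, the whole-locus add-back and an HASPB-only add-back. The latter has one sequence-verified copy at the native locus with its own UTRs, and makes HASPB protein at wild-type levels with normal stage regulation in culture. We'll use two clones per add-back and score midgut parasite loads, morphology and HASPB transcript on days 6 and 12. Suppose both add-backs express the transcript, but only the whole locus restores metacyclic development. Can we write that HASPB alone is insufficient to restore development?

To call HASPB insufficient, I need it to have been supplied properly in the place where rescue failed. The whole-locus add-back shows that the deletion line can still develop, so unrelated damage in that background is no concern. Two clones make a clonal accident unlikely, and one verified copy at the native locus removes the usual worries about mutation, overexpression and episome loss. Parasite loads will separate poor survival from arrest.

That leaves the evidence for expression. I have protein in culture and transcript in the fly, and I would be combining them to infer protein in the fly. That works where messenger abundance predicts protein, but Leishmania transcribes its genes polycistronically and relies heavily on control of translation and protein turnover as well as RNA stability. The native UTRs help, though they don't guarantee that a gene stripped of its neighbors behaves normally in the midgut.

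Can the culture result bridge that gap? Only if differentiation in a flask depends on the same signals. As I recall, this deletion's arrest is much clearer in the vector than in culture, which makes culture a particularly weak stand-in. The add-back could plausibly make the transcript in the fly but little protein, giving exactly the proposed result without ever testing sufficiency.

The flies are already being dissected, so I can stain midgut parasites for HASPB on both days alongside wild type and the whole-locus add-back, with the deletion defining background. I should compare matching morphological stages, since HASPB rises late in development and arrest could itself lower the signal.

On transcript alone, the risk of mistaking failed expression for insufficiency is too real for me to write that sentence. I would add the staining and claim insufficiency only if the arrested parasites show appropriate amounts of correctly localized protein. Otherwise, I would write that the HASPB-only construct did not restore development, leaving sufficiency unresolved.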